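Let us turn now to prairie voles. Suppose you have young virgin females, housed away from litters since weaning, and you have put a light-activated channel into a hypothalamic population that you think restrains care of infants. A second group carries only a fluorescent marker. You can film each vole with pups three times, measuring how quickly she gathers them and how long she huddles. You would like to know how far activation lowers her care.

You will want a baseline first, but that baseline teaches parenting. In virgin mice, one unstimulated encounter can establish care that perifornical urocortin-3 stimulation no longer overrides. So keep your voles away from pups until testing, and run light ON, OFF, ON, treating the marker group identically. Test the group-by-session interaction, and look for the deficit mainly in session three, when controls should have improved. Do not give up after a dull first day. The evidence is slim and comes from one mouse circuit, so pilot both starting orders in voles if you can.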